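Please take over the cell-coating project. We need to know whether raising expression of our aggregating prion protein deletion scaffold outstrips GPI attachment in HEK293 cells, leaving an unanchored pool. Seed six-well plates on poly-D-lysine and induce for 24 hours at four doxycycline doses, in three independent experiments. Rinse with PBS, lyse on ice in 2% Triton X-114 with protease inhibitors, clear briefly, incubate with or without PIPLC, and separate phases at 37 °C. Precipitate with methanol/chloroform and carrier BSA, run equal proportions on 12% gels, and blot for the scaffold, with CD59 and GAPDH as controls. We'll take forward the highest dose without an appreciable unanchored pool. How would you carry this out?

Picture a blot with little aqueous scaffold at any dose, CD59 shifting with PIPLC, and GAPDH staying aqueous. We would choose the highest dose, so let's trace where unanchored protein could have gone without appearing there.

It could be secreted or pelleted, which is easy to check by blotting the medium and clearing pellet. Now picture the opposite result, with aqueous scaffold rising with dose. Would that prove missing anchors? Partitioning requires the lipid to be exposed to detergent, and this scaffold aggregates. Anchors buried inside small aggregates could leave the protein aqueous with or without PIPLC. Since higher expression favours aggregation, we could see exactly the trend expected from overloaded GPI attachment even if every molecule were anchored. Well-folded CD59 would give no warning.

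To separate these explanations, we need to unfold the whole lysate before any phase is set aside. We must then get rid of the denaturant, or an inhibited enzyme could make real anchors look absent.

Besides saving the medium and pellet, I would change the order of the assay. We denature in 3 M guanidine, dilute with Triton X-114 buffer and separate, keeping the aqueous phase to compare with a native sample. We resuspend the detergent phase so that guanidine falls to roughly 0.04 M, then digest and separate again, with CD59 verifying cleavage. We choose the highest dose whose denatured scaffold is nearly all detergent-bound and PIPLC-sensitive, without a growing share in the medium or pellet.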